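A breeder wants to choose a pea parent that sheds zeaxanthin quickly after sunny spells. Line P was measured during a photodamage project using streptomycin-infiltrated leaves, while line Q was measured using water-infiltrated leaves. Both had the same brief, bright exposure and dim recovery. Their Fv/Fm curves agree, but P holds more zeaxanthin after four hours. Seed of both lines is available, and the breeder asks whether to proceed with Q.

**1. What would choosing Q now get wrong?**

It would credit genotype with a difference the drug could have caused. Streptomycin can slow epoxidation after mild stress, leaving the de-epoxidation state roughly ten percentage points higher without changing Fv/Fm. Zeaxanthin epoxidase is made outside the chloroplast from a nuclear gene, but that does not exclude an indirect effect on its activity.

**2. Which measurements should decide the cross?**

Above all, measure pigments in both lines under matching treatments. Infiltrate dark-adapted leaves of each with water or 3 mM streptomycin for one hour. Give 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C, then four hours at 10–20 µmol photons m⁻² s⁻¹, since full epoxidase activity needs light.

Sample before exposure, at its end and throughout recovery. Darken each sample for five minutes, read Fv/Fm and freeze it for HPLC. Calculate DEPS = 100 × (Z + 0.5A)/(V + A + Z) from zeaxanthin, antheraxanthin and violaxanthin. Set replication from pilot variance to resolve about ten points.

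Choose the parent from the water curves. Within a line, a similar peak and slower fall with streptomycin point to drug-reduced epoxidation.

**3. What checks are needed before explaining the original difference?**

Confirm uptake by showing that treated leaves fail to regain Fv/Fm over 16 hours after severe stress, such as eight hours at 2,000 µmol photons m⁻² s⁻¹ and 4°C. Poor uptake could hide an effect.

Next, add streptomycin to thylakoids from preilluminated leaves and follow epoxidation. An unchanged rate argues against direct inhibition.

Before proposing degradation, immunoblot the epoxidase and D1, with PsbS and the large Rubisco subunit as controls. Use total leaf extracts, since much of the enzyme can be stromal. Degradation is known only under severe, cold stress. Evidence for the mild-stress effect is limited, and its link to blocked repair is unproven.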